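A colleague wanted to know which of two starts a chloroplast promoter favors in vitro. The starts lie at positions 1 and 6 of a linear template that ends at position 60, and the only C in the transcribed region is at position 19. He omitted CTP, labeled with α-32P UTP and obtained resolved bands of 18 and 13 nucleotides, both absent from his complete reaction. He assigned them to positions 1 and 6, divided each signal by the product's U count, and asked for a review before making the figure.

His assignments are sound. The thing to check in an experiment like this is whether the longer band could have come from the downstream start. Withholding a nucleotide does not always halt polymerase, and chains that escape collect at the next position requiring it. If that extra distance equals the gap between the starts, they match the upstream product in length. The band then sets only an upper limit on upstream initiation until its 5′ end is identified, usually with the downstream start's γ-labeled nucleotide.

On this template, that would take a second C at position 24, because 24 − 6 = 18. The only C is at 19. Any polymerase getting past it would continue to the end and make a run-off RNA of 55 or 60 nucleotides, nowhere near the measured bands. The complete reaction also argues against either band being an abortive product.

No end-labeling experiment or subtraction is called for. He has already allowed for the different numbers of labeled residues, so he can divide each normalized signal by the sum of the two and make the figure as planned.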